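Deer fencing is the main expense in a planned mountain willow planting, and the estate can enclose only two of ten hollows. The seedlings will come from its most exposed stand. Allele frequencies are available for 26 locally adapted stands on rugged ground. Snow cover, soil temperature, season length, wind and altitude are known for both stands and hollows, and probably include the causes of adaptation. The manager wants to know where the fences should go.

Selection makes frequencies approximately Y = XBᵀ + ancestry + noise, for standardized environments X. An environmental move d therefore implies frequency changes Bd, whose mean square over L SNPs is dᵀBᵀBd/L.

Estimating B jointly inflates this offset roughly in proportion to dᵀ(XᵀX)⁻¹d, which becomes large and uneven with few stands and correlated variables. Fitting one latent factor mixed model per variable avoids that inverse, at the often smaller cost of double-counting. Stack those coefficients as B's columns and fence the two lowest-scoring hollows. Field evidence is lacking, so first check stability by dropping each stand.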